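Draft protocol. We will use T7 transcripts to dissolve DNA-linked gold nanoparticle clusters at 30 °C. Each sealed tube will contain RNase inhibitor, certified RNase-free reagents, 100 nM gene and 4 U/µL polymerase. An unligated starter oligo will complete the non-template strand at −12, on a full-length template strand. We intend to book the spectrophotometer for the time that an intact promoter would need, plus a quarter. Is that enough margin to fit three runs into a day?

Comments. RNA degradation is the usual fear in a long incubation, but your clean reagents and inhibitor cover it reasonably well.

The booking depends more on the fact that you are borrowing timings from an unbroken recognition site for one with a break in it. Having all the right bases does not guarantee the same activity. A break can slow an enzyme, possibly by weakening its binding, and the cost can depend on the strand.

Your starter leaves the break in the non-template strand, which for T7 is the costly one. Runs would probably overrun their slots, and if you stopped them on schedule, you might conclude that the clusters resist dissolution.

At −12 and 30 °C, a non-template nick roughly doubles RNA-driven response times, while a template nick behaves much like an intact promoter. An extra quarter will not cover that, so revise the design before you book.

1. Order a continuous non-template strand spanning a docking arm, the promoter and the transcribed region.
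2. Order a template strand that covers the transcribed region and has its 3′ end at −12.
3. Redesign the starter to supply the remaining template bases and pair with the arm, and add at least 100 nM.
4. Time one pilot beside intact and starter-free controls, and set the slots from its curve.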